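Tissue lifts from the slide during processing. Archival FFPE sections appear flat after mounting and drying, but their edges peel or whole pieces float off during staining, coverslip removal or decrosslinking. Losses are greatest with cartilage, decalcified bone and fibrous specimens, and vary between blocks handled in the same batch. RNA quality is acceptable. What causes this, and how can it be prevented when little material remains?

The likeliest cause is weak adhesion of dense matrix. Cartilage, bone and collagen swell and shrink against the glass, and heat or coverslip drag then pulls them free. Trapped water and incomplete flattening come next, while differences in fixation, decalcification and wax infiltration probably explain the variation between blocks.

Photograph a practice slide after each step. Early blisters suggest trapped water, loss at coverslip removal suggests shear, and peeling during decrosslinking suggests inadequate adhesion. Soft or crumbly blocks point to poor processing.

For the next attempt, I would change these together:

- Use a stronger adhesive surface if the assay permits. For transfer workflows such as Visium CytAssist, consider Schott Nexterion H slides, following the vendor's storage and drying instructions. Otherwise use fresh, positively charged slides. Don't coat capture slides or add gelatin to the bath.
- Cut at 5 µm, or thinner if supported, with a fresh blade from a block chilled on wet ice. Float on clean water at 40 to 42°C until fully relaxed.
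- Drain upright, dry at 42°C for three hours, and desiccate overnight. Bake before dewaxing, typically at 60°C for two hours where the protocol allows.
- Add reagents away from the tissue and avoid agitation. Use enough glycerol mountant, and let the coverslip fall away while soaking, without sliding or prying.
- Keep the validated decrosslinking conditions, since reducing them can cost signal, and let slides cool before exchanging liquid.

With little material, rehearse through decrosslinking on expendable tissue of the same type and processing, comparing two slide types without probes. Then test one section from the precious block. Cut the remaining sections you need in one sitting to avoid refacing losses, and mount specimens separately. If bone or cartilage isn't the target, score the block to exclude it, since peeling often starts there.

If a block still fails, consider re-embedding when infiltration is poor, or save the last curls for bulk RNA profiling, which needs no adhesion.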